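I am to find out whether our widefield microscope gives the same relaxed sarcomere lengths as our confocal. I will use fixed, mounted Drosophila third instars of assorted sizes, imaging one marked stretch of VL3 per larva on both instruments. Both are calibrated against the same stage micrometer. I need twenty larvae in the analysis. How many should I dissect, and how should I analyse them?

Pixel scale is the obvious worry, but the shared calibration covers it. The assorted sizes give me more pause, since an uneven background quantity can shift one group's score. Antibody-coating scores for gut bacteria can shift with unequal sequencing depth, for reasons still unsettled. Likewise, larger larvae can have longer sarcomeres, while Tubby shortens them and reduced contraction can lengthen them. Labs' results vary, so for a genotype comparison I would check the size trend and match fibres, perhaps at 400–500 µm.

But that bias requires different animals in the two groups. Each of my fixed fibres appears in both, with its size and history unchanged.

I therefore need no window and no allowance for size exclusions. I'll dissect twenty, plus the usual spares for torn fillets, and report the mean paired difference and limits of agreement.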